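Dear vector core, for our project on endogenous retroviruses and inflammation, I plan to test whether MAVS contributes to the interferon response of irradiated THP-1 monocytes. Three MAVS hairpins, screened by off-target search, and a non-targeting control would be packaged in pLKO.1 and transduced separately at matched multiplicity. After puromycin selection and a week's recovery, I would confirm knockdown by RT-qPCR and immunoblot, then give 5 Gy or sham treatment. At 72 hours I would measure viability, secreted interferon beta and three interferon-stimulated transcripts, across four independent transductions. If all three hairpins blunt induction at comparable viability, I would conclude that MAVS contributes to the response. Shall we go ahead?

Three separately transduced hairpins make a shared sequence-specific off-target effect unlikely, and your immunoblot and viability measurements cover failed knockdown and unequal killing. Irradiated THP-1 cells may also signal through cGAS and STING, but that is compatible with MAVS contributing. Any acute response to the incoming virus particles should largely fade during selection and recovery.

What persists is hairpin expression. In pLKO.1, the U6 promoter continuously makes short, base-paired RNAs that begin with a 5′ triphosphate. Depending on their sequence, abundance and processing, these can stimulate RIG-I, which signals through MAVS. Low-level interferon from that source could prime the cells, raising levels of nucleic acid sensors and IRF7 and so amplifying their response to irradiation.

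Your non-targeting cells would then be primed, while all three MAVS hairpins would remove the priming by disabling the pathway that detects them. You would see good knockdown, comparable viability and consistently blunted induction, even if MAVS played little part in ordinary THP-1 cells. Matching multiplicity would not prevent this. The sham samples might show a lower baseline after knockdown, but because every arm carries a hairpin, they could not distinguish vector-driven signalling from the natural sensing of endogenous RNA that interests you. Many pLKO.1 hairpins cause little stimulation, so I think this is less likely than a clean experiment, but it would closely imitate your hoped-for result.

I would go ahead with one addition: carry untransduced parental cells alongside, without puromycin, through the same sham and 5 Gy treatments and readouts. If they resemble the non-targeting cells in both baseline expression and induction, I would be fairly confident in your conclusion. If the non-targeting cells start higher or respond more strongly, there is a real risk that the MAVS dependence was introduced by the method, and the conclusion should wait.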